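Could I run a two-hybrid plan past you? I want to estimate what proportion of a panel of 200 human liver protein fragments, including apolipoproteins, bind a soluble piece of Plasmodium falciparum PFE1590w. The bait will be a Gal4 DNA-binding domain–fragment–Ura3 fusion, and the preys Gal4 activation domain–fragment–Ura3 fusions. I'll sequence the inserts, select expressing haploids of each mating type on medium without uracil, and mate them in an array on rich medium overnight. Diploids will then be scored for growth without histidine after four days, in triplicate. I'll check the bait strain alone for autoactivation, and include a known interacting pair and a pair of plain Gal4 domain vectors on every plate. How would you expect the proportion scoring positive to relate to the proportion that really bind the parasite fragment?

A two-hybrid assay reports binding between inserts only if the rest of the two fusion proteins have no affinity for each other. The standard Gal4 domains meet that condition, but these constructs both carry Ura3 as well. Ura3, orotidine 5'-phosphate decarboxylase, is an obligate homodimer whose active sites draw on both subunits. Growth without uracil therefore selects for fusions whose Ura3 portion folds and dimerises.

In a diploid, bait and prey are made together and can form mixed Ura3 dimers, bringing the activation domain to the promoter whatever the fragments are. Bait–bait and prey–prey dimers will compete, and some fusions will have poor geometry, but a HIS3 reporter scored after four days needs only modest activation. This is likely to dominate the screen. The controls would miss it, because the bait alone has no prey to recruit, the plain vectors lack Ura3, and the known pair should grow anyway.

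There is also a risk in the other direction. Apolipoproteins and other secreted liver proteins may need lipid, disulfides or glycosylation that the yeast nucleus does not supply, so some real binders could be missed. That would matter in a corrected screen, but here the Ura3 bridge would make even those preys positive.

Most expressing preys, possibly nearly all, should therefore score positive, greatly exceeding the true proportion and saying little about it. The remedy is to remove Ura3 from at least one side, or replace it there with an unrelated selection tag. Before the full array, an unrelated Gal4 DNA-binding domain–Ura3 bait should be mated with several preys, and the parasite bait with an activation domain–Ura3 fusion lacking an insert. Growth would confirm tag-driven activation. Hits from the redesigned screen should then be retested without selection tags and confirmed by an independent binding assay.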